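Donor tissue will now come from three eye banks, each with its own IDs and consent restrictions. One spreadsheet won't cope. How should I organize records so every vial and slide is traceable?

Move to a small relational database, and give every physical item its own ID linked to whatever it came from. Ask first whether your institution runs a sample system such as OpenSpecimen or Freezerworks, which would give you backups and an audit trail. Otherwise, use an institutionally hosted database such as Baserow. REDCap also works, though it handles long chains of derivatives awkwardly.

I'd set up six linked sets of records:

1. Donors get your own neutral ID, such as D0042, alongside the bank name, its donor ID, age, sex and serology. Require the combination of bank and bank ID to be unique, since numbers can overlap.
2. Consent records hold the form version, transfer agreement and separate fields for commercial use, sequencing, sharing and retention. Link each donor to one, and treat unknown as not permitted.
3. Tissues record the donor, eye, bank tissue number, and times of death, preservation and receipt.
4. Samples cover every culture, vial, block, slide and RNA tube, each with its parent ID, date, maker, passage and status. Pools need several parents and inherit all their restrictions.
5. Locations specify freezer, rack, box and position, with one item per position.
6. Events log each move, thaw, experiment, shipment and disposal. Mark items as used up rather than deleting them.

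Keep sample IDs as plain serial numbers, because anything encoded in them eventually changes. Print the ID and a 2D barcode on cryogenic labels for vials and xylene-resistant labels for slides, and start data filenames with the same ID. Store identifying paperwork separately, with restricted access.

Pilot it with one donor from each bank, then enter all new tissue on arrival and work through old stock box by box. Before going live, try tracing a random slide back to its consent, then run a mock withdrawal by listing everything derived from one donor. Both should take only minutes.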